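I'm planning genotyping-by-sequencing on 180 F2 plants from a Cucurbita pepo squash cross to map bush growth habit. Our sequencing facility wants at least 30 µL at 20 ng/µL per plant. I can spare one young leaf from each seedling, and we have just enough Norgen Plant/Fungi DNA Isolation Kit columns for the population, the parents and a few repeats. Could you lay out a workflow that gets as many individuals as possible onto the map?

Your most valuable change is to lyse at room temperature. With this kit, young squash leaves yield about three times as much DNA that way as they do at the standard 65°C. Following the printed incubation could leave plants below the facility's cutoff, and every plant you omit takes its recombination information with it.

1. Collect each leaf into a labeled tube and freeze it promptly. Include both parents.

2. Grind the tissue to a fine powder without letting it thaw. Weigh out a consistent amount within the kit's limit, and keep any remainder frozen.

3. Add the lysis reagents as directed, mix thoroughly, and hold the tubes at about 25°C for 10 minutes. Write this on the bench sheet so that nobody heats a batch out of habit.

4. Carry out the rest of the kit procedure unchanged, including RNase treatment, clearing, binding and washing. Elute every sample in the same volume, allowing enough for submission and quality checks.

5. Measure concentration with a double-stranded DNA fluorescence assay. Each submission needs 30 µL × 20 ng/µL, or 600 ng, and must meet the concentration requirement too.

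6. Run a selection on a gel and check absorbance. Skipping the heat adds no visible degradation and makes no detectable difference to A260/A280. You may see a higher A260/A230, but more concentrated DNA can produce that by itself. Confirm that a few samples digest well with the library's restriction enzyme.

7. Use your spare columns to repeat any low samples from leftover powder. Then dilute everything to a common concentration that the facility accepts, and check the plate map against the plant labels.

Individual leaves will vary, so quantify them all. The temperature change needs no extra tissue, columns or money, so use 25°C for the whole population, starting with the first batch.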